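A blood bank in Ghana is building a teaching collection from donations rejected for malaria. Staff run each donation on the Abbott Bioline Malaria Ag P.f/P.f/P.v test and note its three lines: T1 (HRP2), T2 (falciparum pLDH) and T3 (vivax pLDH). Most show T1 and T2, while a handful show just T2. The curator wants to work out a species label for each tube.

Most people would copy the line's name and write "falciparum". But a line reports antibody binding, and Plasmodium species make similar pLDH. P. malariae and P. ovale can bind at T2 while leaving T1 and T3 blank, which appears to be their usual result. Falciparum without detectable HRP2 looks identical.

Since three species lead to one pattern, the pattern cannot identify any of them. Label those tubes "malaria positive, species unresolved", with no tentative species, until four-species PCR is done. Laboratories disagree about this cross-reaction, so use those PCR results to check your kits.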